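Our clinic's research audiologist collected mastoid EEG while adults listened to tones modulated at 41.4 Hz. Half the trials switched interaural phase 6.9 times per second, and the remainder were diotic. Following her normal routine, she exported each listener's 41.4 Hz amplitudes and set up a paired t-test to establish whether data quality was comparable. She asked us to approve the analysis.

A paired test is customary, but it cannot distinguish unequal quality from a switching harmonic, and the sixth sits at 41.4 Hz. Expect somewhat larger amplitudes with switching, although single phase changes can suppress them.

The harmonic's role remains unproven, so she should examine 34.5 and 48.3 Hz. If switching produces peaks comparable to the gap between conditions, she should report diotic envelope amplitudes and evaluate quality using rejection rates and noise between harmonics. Next time, modulating at 82.8 Hz, beyond the strong harmonics, would make her comparison safer.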